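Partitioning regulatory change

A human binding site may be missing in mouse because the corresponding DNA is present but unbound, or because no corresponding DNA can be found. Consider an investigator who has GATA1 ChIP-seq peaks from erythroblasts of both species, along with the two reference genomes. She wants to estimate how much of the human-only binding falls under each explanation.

Counting liftOver failures inflates the second category, because even permissive settings miss regions that other alignments recover. Run liftOver with minMatch 0.1, and also query an independently built multispecies alignment, such as Ensembl EPO, on matching assemblies, accepting one or more bases aligned to mouse bases. Call a peak non-alignable only when both fail. Sources with equal mapping rates can miss different peaks, so this group may shrink by about half. Evidence for that size is limited, so count the rescued peaks directly. Then test all placed peaks for mouse binding.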